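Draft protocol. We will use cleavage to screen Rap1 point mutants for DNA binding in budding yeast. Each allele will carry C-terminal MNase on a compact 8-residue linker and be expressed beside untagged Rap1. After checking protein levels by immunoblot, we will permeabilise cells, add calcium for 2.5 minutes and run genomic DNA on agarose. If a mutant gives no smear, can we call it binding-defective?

Comments. Unstable mutants are the obvious concern, but your immunoblots will catch those.

The assay, however, infers attachment from the work of an enzyme on a very short arm. If that arm begins far from the substrate, even a perfectly attached protein may register nothing.

Rap1's C-terminal domain probably holds the nuclease away in just this manner. Whatever the explanation, wild-type Rap1 gives no detectable cutting with eight residues there, so harmless substitutions would be classed as defective too. Compactness can cost you the entire signal, and the long linker should stay.

1. Build the wild-type fusion with the established 33-residue linker, retaining triple FLAG and the cloning residues, followed by MNase residues 83–231.
2. Confirm that it smears DNA by about 2.5 minutes with calcium, and not without. Free nuclear MNase should barely cut by then.
3. Only afterwards derive the mutants, and run the wild-type fusion on every gel.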